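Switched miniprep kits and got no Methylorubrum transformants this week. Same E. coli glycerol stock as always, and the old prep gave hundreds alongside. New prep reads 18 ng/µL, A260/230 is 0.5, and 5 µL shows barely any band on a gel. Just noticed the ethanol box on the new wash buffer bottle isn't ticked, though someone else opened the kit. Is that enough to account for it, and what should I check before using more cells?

Yes, missing ethanol would be enough, and it is my best bet. Without it, the wash strips DNA off the column. Your 5 µL should contain 90 ng, enough for a clear band, so the reading probably overstates the plasmid. The low A260/230 suggests guanidine carryover, although that ratio is unreliable in dilute samples. Since the old prep worked alongside, your cells and selection are fine.

An unticked box isn't proof, so check in this order:

1. Ask whoever opened the kit, and compare the liquid level with the expected final volume. You can also weigh 1 mL, which should be about 0.85 to 0.9 g for a typical ethanol wash and 1 g or more for concentrate. If ethanol is missing, add the labelled amount, allowing for buffer already used. If in doubt, use a new bottle.
2. Split a fresh, antibiotic-selected overnight culture and prep it with the new kit and a known good wash, alongside the old kit if available. Good yields from both point to the original wash. If only the new kit fails, check for precipitate in the lysis and binding buffers, and redissolve it at 37 °C. If both fail, restreak the stock on fresh selective plates.
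3. Remove residual salt and ethanol by washing twice, dry spinning for two minutes and eluting into a clean tube with 30 µL of warm water or dilute Tris. For a low-copy vector, start with 5 to 10 mL of culture and scale the lysis buffers as the kit directs.
4. Before thawing cells, look for a clear band of the right size after a single-cutter digest, an A260/280 near 1.8 and an A260/230 approaching 2. Quantify by fluorescence or against the ladder.

Discard the bad prep, since it holds too little DNA to be worth rescuing. Then transform with your usual amount, keeping the old prep as a positive control. If clean DNA still fails, go back to the old kit.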